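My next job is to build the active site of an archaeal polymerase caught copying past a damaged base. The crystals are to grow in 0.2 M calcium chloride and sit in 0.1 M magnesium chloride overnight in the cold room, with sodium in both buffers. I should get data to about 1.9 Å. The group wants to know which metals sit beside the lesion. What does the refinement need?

I can't take the metal names from the soak recipe. In human polymerase lambda, calcium from crystallization can still dominate catalytic site A after a day in cold, concentrated magnesium. The support is only occupancy refinement in a single crystal form, so for my archaeal enzyme this is a risk to check. Checking costs a few runs.

Even a perfect magnesium at B and a clear new bond won't tell me what is at A. I'll make three copies of the model, with magnesium, sodium or shared calcium/magnesium at that position. I'll loosen the metal-oxygen restraints and compare distances, B-factors and difference maps.

If the contacts settle around 2.1 Å and magnesium leaves no extra density, magnesium stays. If they are around 2.4 Å with nothing extra, I'll need an anomalous map, sensitive enough to show sulfur or phosphorus, to separate sodium from partial calcium. If long contacts come with leftover density or an anomalous peak, I'll put calcium in and refine how much is there.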